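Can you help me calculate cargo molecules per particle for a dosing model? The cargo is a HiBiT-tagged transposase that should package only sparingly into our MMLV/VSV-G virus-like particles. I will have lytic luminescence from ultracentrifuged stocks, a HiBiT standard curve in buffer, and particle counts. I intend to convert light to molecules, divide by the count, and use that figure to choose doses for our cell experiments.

First establish that the light comes from transposase. These particles, once concentrated, give lytic signal without any tag, and your buffer-based curve would convert it into molecules. For sparse cargo, that could be most of your estimate. Make three independent untagged-transposase preparations alongside three tagged ones, process them identically, and compare equal volumes directly. Don't scale the background by particle count, since proportionality isn't established. If it's negligible, calculate as planned. If it's substantial, convert only the excess, provided the signal clearly exceeds the untagged spread and immunoblotting confirms transposase. Otherwise, report it as not detected above background and give the model no copy number.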